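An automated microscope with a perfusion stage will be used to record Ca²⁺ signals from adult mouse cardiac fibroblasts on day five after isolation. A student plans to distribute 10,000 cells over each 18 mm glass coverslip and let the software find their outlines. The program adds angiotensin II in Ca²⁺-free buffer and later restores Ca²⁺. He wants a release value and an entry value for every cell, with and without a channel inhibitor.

Ca²⁺ signals in these fibroblasts depend on how closely the cells have grown together. Sparse cells on glass become myofibroblast-like in about five days, release less Ca²⁺, and may show no entry, whichever microscope records them.

**1. Will his plating let him test the inhibitor?**

It probably will not. Local density is the number of attached cells divided by πd²/4, where d is the wetted diameter. His coverslip covers about 254 mm², giving roughly 40 cells/mm² against a working target of more than about 300. The software would find clean outlines, but there might be no entry to inhibit. The same cells in a 5 mm spot would reach about 500 cells/mm².

**2. How should he prepare and image the cells?**

He should pre-plate one heart's non-myocyte fraction in a 25 cm² flask with 10% serum and change the medium two hours later. At 24 hours, he should trypsinize for about three minutes, wash, count, and adjust to 1,000 cells/µL.

The decisive step is to put 10 µL on the center of a dry coverslip as a bead no wider than about 6 mm. The bead must stay wet in a humidified incubator for 1–2 hours before he gently adds 1–2 mL of medium. At least 24 hours before imaging, he should exchange serum for 0.01% bovine serum albumin. He should then program fields inside the patch, excluding its rim, and measure a small region within each cell.

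**3. What must he check before trusting the comparison?**

He needs nuclear counts per area, matched density and culture age, and a parallel coverslip largely negative for α-smooth muscle actin (α-SMA). Controls should peak briefly with 100 nM angiotensin II in Ca²⁺-free buffer, then show a lower plateau in 2 mM Ca²⁺. If the plateau is absent, he should revisit density and α-SMA and, if needed, run a density series, since evidence for the target is thin. The link with α-SMA is only a correlation, and TGF-β can weaken responses even in dense patches.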